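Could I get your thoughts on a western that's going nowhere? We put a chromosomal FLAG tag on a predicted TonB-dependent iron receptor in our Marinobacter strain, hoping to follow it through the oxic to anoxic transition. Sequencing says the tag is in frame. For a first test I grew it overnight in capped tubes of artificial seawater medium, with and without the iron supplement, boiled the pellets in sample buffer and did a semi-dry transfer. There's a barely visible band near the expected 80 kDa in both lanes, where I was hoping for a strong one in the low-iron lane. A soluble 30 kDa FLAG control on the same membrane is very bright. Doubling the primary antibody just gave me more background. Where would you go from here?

My first suspicion is that the receptor was never induced. Seawater salts often carry enough iron to repress it, and capped overnight tubes run out of oxygen, which limits growth and iron demand. Your control shows that detection works, but says little about extracting or transferring an 80 kDa membrane protein.

1. Make a properly starved sample. Grow well-aerated cultures in acid-washed or plastic flasks to early exponential phase, then split between added iron and 100 or 200 µM dipyridyl. Harvest after about two doublings, load equal protein, and include the untagged parent to check that the faint band is really yours.

2. Check transfer on the same run. Stain the gel afterwards with Coomassie and the membrane with Ponceau. If large proteins stayed behind, use wet transfer to PVDF overnight at 30 V in the cold, with 10% methanol and 0.02% SDS.

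3. Compare sample preparations. Outer membrane barrels usually tolerate boiling, but salty, viscous pellets dissolve poorly. Drain them well, sonicate in 2% SDS buffer, and heat portions at 70 and 95 °C for ten minutes.

If the band stays faint, run RT-qPCR on the receptor and a known iron-regulated gene. If only the known gene responds, your receptor may need its cognate siderophore or transport something else. If both respond, blot a membrane fraction and consider moving the tag, since a C-terminal tag can disrupt barrel assembly. Just after the signal peptide cleavage site is usually safer.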